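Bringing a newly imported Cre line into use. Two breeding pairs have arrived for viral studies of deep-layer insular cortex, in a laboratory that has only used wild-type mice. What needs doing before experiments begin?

Get the colony breeding, then confirm that Cre marks the right cells in the insula, since patterns described in sensory cortex may not hold there. Allow about four months before the first experiments.

1. Check the paperwork. Confirm the exact allele, background, health clearance and coverage under your animal and viral protocols. Read up on known phenotypes, and inspect the insula in any Allen or GENSAT images.

2. Establish genotyping. Retest all four founders with the supplier's protocol, including wild-type and water controls. Allele-specific primers are best because generic ones cannot distinguish Cre lines. Keep founder DNA as your positive control.

3. Secure the colony. Cross carriers to wild types of the matching background, usually C57BL/6J, and expect half the pups to carry Cre. Avoid homozygotes, since the insertion may disrupt a gene. Set up three or four new pairs before using offspring for surgery.

4. Run a viral pilot. Inject three or four adult carriers, including both sexes, with 100 to 200 nl of Cre-dependent reporter AAV at about 2 to 5 × 10^12 genome copies per ml, using your intended serotype. Mix in a Cre-independent reporter of another color to distinguish a missed injection from absent Cre.

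5. Test for leak. Inject two Cre-negative littermates identically. If more than occasional cells express the Cre-dependent reporter, lower the titer or change the preparation.

6. Examine the brains after three to four weeks. Check cell numbers, layer and axonal targets. Ctip2 and Foxp2 staining help identify layers 5b and 6, and you should look for labeling in the adjacent claustrum.

An Ai14 cross gives a useful overview, but also records developmental expression, so trust the adult injections. If insular labeling is poor, try another driver or retrograde Cre delivery from a projection target.

While the colony grows, practice your coordinates with dye in wild types, because the insula is very lateral and easy to miss.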